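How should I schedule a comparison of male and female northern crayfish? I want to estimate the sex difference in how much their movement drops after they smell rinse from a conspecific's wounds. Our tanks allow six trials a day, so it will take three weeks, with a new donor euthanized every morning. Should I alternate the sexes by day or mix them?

Test three of each daily, so that sex isn't confounded with day. Also reconsider the daily donor. Contrary to the usual assumption, cut-site rinse from this species still curbs movement after a month or so at −20°C, even when then diluted to one donor per 10 L.

Pool at least three donors, covering both sexes, and freeze daily aliquots. Experience differs from lab to lab, so try three-week-old rinse at your working dose against equally diluted fresh rinse and water. If it rivals fresh and beats water, use aliquots throughout.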